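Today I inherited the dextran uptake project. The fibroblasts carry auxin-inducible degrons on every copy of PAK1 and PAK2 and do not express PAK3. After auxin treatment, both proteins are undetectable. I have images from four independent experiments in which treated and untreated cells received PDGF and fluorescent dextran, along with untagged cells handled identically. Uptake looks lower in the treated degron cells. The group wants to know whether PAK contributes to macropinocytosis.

My first question is what remains in the cell. Kinase inhibitors and kinase-dead constructs leave inactive PAK that can still bind its partners, and in fibroblasts this seems to push PI3K signalling too high. A defect could then reflect a gain of function. Not every lab finds the same thing, so with those tools I would need to look at phospho-AKT and cortactin rings in our line and consider a PI3K co-inhibition test.

Auxin has removed the protein itself, however. No inactive scaffold is left to gather, and I can treat this as a normal depletion experiment.

I will outline cells blind to treatment, subtract background and measure dextran fluorescence per cell with fixed settings. For each experiment, I will divide the auxin mean by the untreated mean. Comparing those four ratios with the ratios from untagged cells will account for any effect of auxin itself.

If the drop is specific to the degron line, I will write that group I PAK protein contributes to macropinocytosis. That answers the group's question without singling out catalysis.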